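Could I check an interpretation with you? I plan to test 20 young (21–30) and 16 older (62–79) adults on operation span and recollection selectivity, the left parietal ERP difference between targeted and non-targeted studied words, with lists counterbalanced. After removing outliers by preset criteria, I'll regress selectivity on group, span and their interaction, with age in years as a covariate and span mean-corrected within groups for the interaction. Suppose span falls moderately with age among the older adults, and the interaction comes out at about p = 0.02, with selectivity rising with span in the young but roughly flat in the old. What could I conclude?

If this conclusion turned out wrong despite counterbalanced lists and preset exclusions, where would I look? I'd start with the age covariate, since neither control checks the model. Age and span are correlated in the older group, so adjustment can change that group's span slope. To manufacture an interaction, though, the shared age coefficient would have to misrepresent the older adults' age effect substantially. With group in the model, that coefficient comes from age variation within groups, and the ranges suggest that the older adults supply roughly three quarters of it. It is therefore mostly their own coefficient, and any mismatch reaches their span slope only through a moderate correlation. In the young, age probably has little relation to span, so their slope should barely move. I'd expect a small loss of precision and much the same interaction without the covariate. Centring span within groups doesn't create a slope difference either.

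I'd next wonder whether the older slope is flat because of measurement. Noisier ERPs would widen its confidence interval without systematically flattening an unstandardised slope. Unreliable span scores could flatten it, but erasing it would require them to be mostly noise, which is unlikely for operation span and fits poorly with their tracking age. Generally smaller parietal effects could also shrink the slope, but would need to be greatly reduced to explain a flat one, and nothing here suggests that.

I would conclude that the relation between working memory span and recollection selectivity differs by age group: higher span goes with more selective recollection in young adults, and that association is weaker, with none evident, in older adults. The interaction tests this directly, and p of about 0.02 is reasonable evidence. I'd report both slopes with intervals, since 16 older adults can't establish an exactly zero slope, and describe the finding as an association.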